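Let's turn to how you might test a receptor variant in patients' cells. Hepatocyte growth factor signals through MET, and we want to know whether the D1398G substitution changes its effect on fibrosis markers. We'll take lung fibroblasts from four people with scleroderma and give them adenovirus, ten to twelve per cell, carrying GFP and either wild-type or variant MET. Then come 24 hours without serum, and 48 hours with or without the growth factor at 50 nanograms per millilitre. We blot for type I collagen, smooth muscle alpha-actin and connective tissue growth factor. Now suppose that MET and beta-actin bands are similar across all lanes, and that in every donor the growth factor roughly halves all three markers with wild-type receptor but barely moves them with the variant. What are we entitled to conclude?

An adenoviral vector delivers a gene that stays outside the chromosomes and is expressed for several days, long enough to cover our experiment. Each donor's fibroblasts can therefore be tested with both receptors on the same genetic background. Removing serum quiets other growth signals, and we measure the response by comparing treated and untreated cells carrying the same construct.

We might wonder whether the virus or the extra receptor shifts the fibrosis markers by itself. It may, but that shift is present both with and without growth factor, so it is already included in the baseline for each comparison. To create a false difference between receptors, it would have to act unequally on the two sets of cultures. They receive the same vector at the same dose, both express GFP, and their MET bands are similar. The steady beta-actin also argues against unequal loading. A shared effect of delivery therefore cannot readily explain why only the wild-type cultures respond, and do so in all four donors.

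We can conclude that D1398G impairs MET's ability to mediate the antifibrotic action of hepatocyte growth factor in these scleroderma lung fibroblasts. With wild-type receptor, the growth factor roughly halves type I collagen, smooth muscle alpha-actin and connective tissue growth factor. With a comparable amount of variant receptor, that suppression is largely lost, which points to a defect in how the receptor functions.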